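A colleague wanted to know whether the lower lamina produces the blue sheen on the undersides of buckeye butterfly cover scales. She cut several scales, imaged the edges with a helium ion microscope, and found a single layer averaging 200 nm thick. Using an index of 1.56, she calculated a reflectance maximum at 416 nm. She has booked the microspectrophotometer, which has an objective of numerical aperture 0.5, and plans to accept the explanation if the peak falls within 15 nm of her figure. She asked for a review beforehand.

Her test could reject a correct explanation. Peaks and troughs measured from scale laminae tend to fall 40–80 nm redward of those calculated from sections, as though the layer were 20–25 nm thicker. The cause is unknown. A 5° tilt conceals only about 1 nm, and subtracting a metal coating makes the disagreement worse. I recommend this revision.

1. Confirm that each edge was viewed squarely. Tilt the stage until the visible face switches from upper to lower at the measuring site. Collect at least twelve readings across three scales, and do not pool cover and ground scales.

2. Compute the ideal spectrum, whose maxima follow λ = 2nd·cosθ/(m + ½), with index n, thickness d, internal angle θ and integer m. Average over the thickness readings and the illumination cone. Her objective shortens wavelengths by about 2.5%, bringing 416 nm to about 406 nm.

3. Add 40–80 nm to every peak and trough. This is the change that matters most. Her reported prediction should be a peak at roughly 445–485 nm, entirely outside her original acceptance window.

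4. If she also fits thickness to the spectra, she should expect about 220–225 nm.

5. Calibrate locally, because the correction rests mainly on one setup and other labs have had mixed results. Pair sections with spectra at several thicknesses, fit either a wavelength offset or a thickness offset, and test it on scales withheld from the fit.

A steady redward gap of this size would be no reason to cut new sections. Erratic offsets or a different spectral shape would deserve investigation, and index-matched oil would help by removing structural color and exposing any pigment. Her sample lies within the correction's range of 90–260 nm in thickness and 400–700 nm in wavelength. Her conclusion should stay with the lamina, since intact wing color also depends on pigment and stacking.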